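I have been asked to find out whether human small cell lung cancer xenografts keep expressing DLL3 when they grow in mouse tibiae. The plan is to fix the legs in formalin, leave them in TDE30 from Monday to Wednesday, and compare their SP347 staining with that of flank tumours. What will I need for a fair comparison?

Only the legs get acid, so processing could masquerade as biology. Such long TDE30 exposure fades genuine staining in cell blocks. It can add spurious membrane staining too, though that is just a qualitative sighting in one line, and mouse bone is an unknown. I'll choose Kristensen solution, which leaves cell-block staining detectably no weaker. First I'll bisect formalin-fixed negative and low-positive tumours, decalcify one half of each for the full time, and stain everything together. Any gain or loss means I hold weak, negative and membrane-only tibial results until I have better-preserved material.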